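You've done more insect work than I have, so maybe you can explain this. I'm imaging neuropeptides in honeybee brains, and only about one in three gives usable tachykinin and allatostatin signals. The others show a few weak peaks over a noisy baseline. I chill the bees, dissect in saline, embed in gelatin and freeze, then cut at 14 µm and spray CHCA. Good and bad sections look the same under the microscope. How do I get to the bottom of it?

I'd suspect variable saline carryover first. Salt suppresses peptides and disrupts CHCA crystallisation without changing how the tissue looks. Dip each brain in cold deionised water for a second or two and wick it dry before embedding, or dissect without saline. Remove the head without squeezing the abdomen, too, because regurgitated sugar also suppresses signal.

Check your existing bad spectra for strong sodium and potassium adducts and matrix clusters. Then take adjacent sections from a good and a bad brain. Wash one of each in cold 70% ethanol followed by 95 to 100%, about 15 seconds each, and dry under vacuum. Keep washes brief, as small peptides can leach. Spray them all together with a peptide standard in the matrix.

If washing rescues the bad brain, it's suppression, and you can make the wash routine. If the standard is strong but native peptides remain weak, suspect degradation, so freeze each brain within a few minutes and keep the gelatin barely warm. Make sure you're comparing similar depths, using the antennal lobes as a landmark. If even the unwashed bad section now works, your spraying probably varies between runs, so standardise flow, passes and humidity.

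Should imaging still fail, extract a neighbouring section in acidified methanol, dilute, desalt on a C18 tip and spot it to see whether the peptides survived.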